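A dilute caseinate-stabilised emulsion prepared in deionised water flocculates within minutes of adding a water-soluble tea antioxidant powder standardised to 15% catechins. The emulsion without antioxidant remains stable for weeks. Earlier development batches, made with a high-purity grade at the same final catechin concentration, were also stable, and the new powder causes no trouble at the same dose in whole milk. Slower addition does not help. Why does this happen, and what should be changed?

Most likely the powder is acidifying the emulsion. Catechins themselves are barely acidic, but they keep best at low pH, so the other 85% may include citric or ascorbic acid as a stabiliser. Dilute caseinate in deionised water has little buffering, so the pH easily falls towards casein's isoelectric point of 4.6. Milk buffers that acid, the pure grade lacks it, and slow addition gives the same final pH.

Measure the pH before and after dosing. A fall to about 5.2 or below points to acid, which you can confirm by taking an antioxidant-free sample to the same pH with dilute HCl.

To fix it, dissolve the powder separately and adjust it to pH 6.5 with dilute NaOH just before adding, or buffer the emulsion with about 10 mM phosphate, checking the final pH. Avoid overshooting, because catechins oxidise quickly above pH 7.

If it still flocculates at pH 6.5, suspect larger tea tannins bridging the droplets, or less probably calcium from the powder. Milk has enough protein to absorb either. A few millimolar of pH-matched EDTA should disperse calcium flocs, while pretreating the extract with PVPP should prevent tannin bridging, although it removes catechins too. Extra caseinate may help in both cases, but the dependable fallback is the high-purity grade, which may be competitive at roughly a sixth of the dose. Ask the supplier for the full composition before reordering.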